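In the mouse colon there is a macrophage that lacks CD64, the very marker we use to exclude macrophages. It also wears several dendritic cell markers. So it passes the standard sorting rule, swells the dendritic cell count, and lends that population its own gene expression.

Now take rat fat stromal cells being reprogrammed into myelin-forming cells. You might score success by the marker O4. But the factor Sox10 alone switches O4 on in cells that haven't fully converted, so conversion looks better than it is. In both cases, a badge trusted in one setting is worn by strangers in another.

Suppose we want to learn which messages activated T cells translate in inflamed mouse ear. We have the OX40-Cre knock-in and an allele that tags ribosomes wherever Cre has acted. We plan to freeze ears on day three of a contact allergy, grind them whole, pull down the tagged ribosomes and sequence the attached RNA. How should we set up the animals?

Here too, one badge decides what we collect, and we are taking it into a tissue full of other lineages. Any that qualify will be pooled with our target. Cre activity corresponds to the sorting rule or to O4, and the strangers are keratinocytes. Their messages would come down with the rest, and we might announce that T cells make epidermal cytokines. Unlike the cell sorter, though, we can't add a second stain, because grinding destroys the cells.

Analogy wouldn't tell you which strangers to expect. You have to know that OX40-Cre recombines extensively in healthy epidermis and hair follicles, so an intact mouse is altered in both keratinocytes and T cells. Use the bred mice as donors instead. Transplant their marrow into irradiated, congenically marked, Cre-negative hosts, allow eight to twelve weeks, and confirm chimerism before inducing the allergy. To exclude other marrow-derived cells as well, transfer purified T cells into Cre-negative hosts.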